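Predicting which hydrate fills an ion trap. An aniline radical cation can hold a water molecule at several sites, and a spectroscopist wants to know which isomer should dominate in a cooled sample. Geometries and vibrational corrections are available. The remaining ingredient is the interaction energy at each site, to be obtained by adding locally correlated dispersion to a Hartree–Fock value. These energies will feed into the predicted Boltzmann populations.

The usual approach takes both terms from one spin-pure determinant, which for such hydrates can add several tenths of a kcal/mol of error, enough to distort cold populations. In this scheme, HFLD, only dispersion needs restricted orbitals. Therefore compute the counterpoise-corrected interaction energy with unrestricted Hartree–Fock (UHF), then add dispersion from quasi-restricted orbitals. UHF's poor performance in MP2 does not carry over. Consider a restricted reference energy only if ⟨S²⟩ for the complex or cation departs strongly from 0.75, taking 0.2 as a rough warning. Confirm close rankings with DLPNO-CCSD(T).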